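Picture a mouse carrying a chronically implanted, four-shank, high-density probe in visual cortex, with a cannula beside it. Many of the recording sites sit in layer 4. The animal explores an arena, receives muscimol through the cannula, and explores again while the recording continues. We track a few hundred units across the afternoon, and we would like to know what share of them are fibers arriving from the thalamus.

A quick count of unaffected units could tell you that the share is zero, even with thalamic fibers all over your probe. Those fibers can shed some eighty percent of their spikes when cortex is inactivated. Perhaps the thalamus loses cortical feedback, or perhaps the drug acts on terminals. We don't know, but changing the hardware removes neither possibility.

So divide each unit's second rate by its first, and ask whether it keeps appreciably more than the nearly silent cells on the same shank. If those cells are still active, or the unit's waveform has shifted, you cannot make the comparison.

Next, average the raw voltage around its spikes. You want a sharp event followed by a slow hump, over a millisecond long, reaching across roughly a hundred microns or more. Count units with both features as probable thalamic axons, and set ambiguous ones aside.

Finally, silence the geniculate and watch for the remaining spikes to vanish. Laboratories have had differing results with muscimol, so use that confirmation to check the pattern in your own animals.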